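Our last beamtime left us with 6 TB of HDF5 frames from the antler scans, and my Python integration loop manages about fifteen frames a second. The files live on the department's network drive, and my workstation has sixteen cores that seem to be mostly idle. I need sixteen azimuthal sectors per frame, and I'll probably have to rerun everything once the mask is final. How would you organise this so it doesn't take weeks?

Read the data once, in parallel, and save something small enough to rerun locally.

1. Time reading and integration separately on 1,000 frames. If the network limits you, copy batches to a local SSD or compute beside the storage. Gigabit Ethernet needs about 15 hours for 6 TB.
2. Run 8 to 16 single-threaded processes, each opening its own files and reading whole HDF5 chunks, since h5py serialises threads.
3. Create one pyFAI integrator per worker and get all sixteen sectors from one integrate2d call using the CSR method.
4. Save signal and normalisation sums per bin, with one output per input file for easy restarts.

Mask all doubtful pixels now, but save their raw values separately. You can then add the good ones back without rereading everything.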